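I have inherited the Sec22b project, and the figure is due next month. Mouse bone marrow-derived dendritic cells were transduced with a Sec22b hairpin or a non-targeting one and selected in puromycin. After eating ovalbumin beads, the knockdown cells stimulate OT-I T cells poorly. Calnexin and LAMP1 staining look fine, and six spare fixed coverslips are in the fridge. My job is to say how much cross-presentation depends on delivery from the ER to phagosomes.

If I assigned the whole defect to ER delivery today, I could overstate its contribution by an unknown amount. Sec22b shRNA can almost erase the storage endosomes carrying insulin-regulated aminopeptidase (IRAP) and syntaxin 6, and neither existing stain would tell me. Losing IRAP is enough to hasten phagosome maturation and weaken cross-presentation, even with ER proteins arriving normally.

So I will use the spare coverslips to co-stain Sec22b with each endosome marker. I need unsaturated confocal stacks, ten planes or more, with settings matched between hairpins. Then I will plot each cell's mean marker intensity against its remaining Sec22b, letting the patchy knockdown supply a dose series.

If both markers hold steady, this explanation is unlikely. If they fall with Sec22b, I must measure maturation and calnexin delivery separately on isolated phagosomes, ideally beside IRAP-knockout cells.

The evidence for endosome loss comes from one hairpin without rescue, and the loss has not been shown to cause the presentation defect. I will check whether hairpin-resistant Sec22b restores both endosomes and presentation.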